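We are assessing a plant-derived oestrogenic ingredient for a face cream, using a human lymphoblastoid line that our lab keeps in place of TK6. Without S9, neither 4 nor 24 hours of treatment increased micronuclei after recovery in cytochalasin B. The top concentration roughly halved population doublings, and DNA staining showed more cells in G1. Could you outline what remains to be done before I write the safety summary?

Add a two-day exposure before describing the ingredient as negative. In lymphoblastoid cells, oestradiol can escape detection after one day despite sufficient toxicity, and time in compound-free medium does not make up the difference. Your G1 accumulation raises the same concern, though it is no proof of damage.

1. Treat for 4, 23 and 48 hours in parallel, with controls for each duration.
2. Follow every treatment with washout and about 23 hours in cytochalasin B. Start from the TK6 concentration of 4.5 µg/mL and confirm that it suits your line. Keep density below one million cells/mL.
3. Choose each top concentration separately, targeting half the control doublings in cultures without cytochalasin B. The longest treatment may need far less ingredient.
4. Accept a significant, concentration-related increase above historical limits in any arm with acceptable toxicity. A negative without S9 requires three valid negative arms.

This extrapolates from sparse oestradiol evidence, so present it as a precaution, show each duration separately, and justify going beyond 1.5–2 cell cycles.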